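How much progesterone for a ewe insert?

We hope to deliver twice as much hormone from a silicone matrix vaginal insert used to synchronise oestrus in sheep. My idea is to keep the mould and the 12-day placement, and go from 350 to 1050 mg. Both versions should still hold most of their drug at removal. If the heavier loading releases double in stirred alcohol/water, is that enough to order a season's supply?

**Best answer:** Assay some used inserts before ordering. In silicone matrix rings worn by women for about 18 days, quadrupling progesterone from 375 mg hardly alters release, even though it roughly triples in isopropanol/water. That result doesn't settle matters for sheep, but if your inserts behave likewise, you will pay for hormone that ends up in the bin.

Place a few inserts of each loading in ewes for the same 12 days. Extract the leftover progesterone and subtract it from the starting content. Divide mean release at 1050 mg by mean release at 350 mg, and compare that with the 12-day solvent ratio.

- If the ratios agree, use the solvent test to scale delivery within this range.
- If the ewe ratio is close to 1 while the solvent separates them, delivery has levelled off. Base each loading's dose on its own used inserts.
- If it lies between, treat each loading separately and test a third.

Order the 1050 mg version only if the ewes actually draw the extra hormone you need from it.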